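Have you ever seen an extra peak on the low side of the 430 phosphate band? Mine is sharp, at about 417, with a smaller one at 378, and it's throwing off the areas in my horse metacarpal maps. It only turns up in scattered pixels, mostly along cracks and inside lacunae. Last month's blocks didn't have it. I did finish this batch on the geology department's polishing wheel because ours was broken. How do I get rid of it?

That's almost certainly alumina polishing powder from the geology wheel. Corundum has sharp peaks at 378 and 417 cm⁻¹, and grit collects in cracks and lacunae. A spectrum of their powder will confirm it.

- To clean the blocks, sonicate in deionised water for 30 to 60 seconds, repeating with fresh water. Try one first, since cracks can grow.
- If it persists, repolish briefly with 1 µm then 0.25 µm diamond on new cloths, and rinse well.
- For existing maps, mask pixels showing the 417 or 378 peak, along with cracks and lacunae, using the same rule for both batches.

If masking loses too much, use the 960 band throughout, allowing for its greater orientation sensitivity. Narrowing the 430 window won't fully work, because alumina also has a band near 430.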